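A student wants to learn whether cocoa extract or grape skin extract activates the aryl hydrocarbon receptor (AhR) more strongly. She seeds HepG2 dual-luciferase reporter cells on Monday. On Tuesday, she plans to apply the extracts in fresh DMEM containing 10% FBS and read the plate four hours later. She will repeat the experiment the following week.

1. Why does the fresh DMEM on Tuesday deserve attention?

It is an AhR stimulus in its own right. Even protected from light, it can produce a few hundred times the signal seen in PBS. FBS cancels anything from about a third to almost all of this, so responses may be masked to a different degree each week.

2. How should she expose the cells and calculate activity?

She should rinse away the medium and apply non-toxic, subsaturating doses in warm calcium- and magnesium-free PBS for four hours at 37°C, checking attachment before lysis. Extracts, solvent-matched vehicle and a known agonist each need triplicates, with and without the antagonist CH-223191 at 10 µM. Each firefly/Renilla ratio is then divided by the average for PBS vehicle.

3. If cocoa comes first, is it the stronger activator generally?

No, because agonists can swap places when the fluid changes. She should repeat the comparison in pure adult human serum, with serum vehicle controls, and report both outcomes. Evidence is too thin to support fine rankings or claims about people.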